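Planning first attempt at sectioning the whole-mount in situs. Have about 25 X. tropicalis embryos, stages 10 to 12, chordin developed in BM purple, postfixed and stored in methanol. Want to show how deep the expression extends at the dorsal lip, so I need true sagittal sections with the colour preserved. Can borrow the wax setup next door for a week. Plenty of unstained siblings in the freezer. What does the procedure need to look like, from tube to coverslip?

BM purple survives paraffin well if you keep solvent times modest, though yolky gastrulae may cut better with longer clearing. Orientation is the harder part, so spend the first two or three days taking unstained siblings through to sections, then commit the stained embryos in two batches.

1. Photograph the whole mounts. If the postfix was brief, rehydrate and refix overnight in MEMFA at 4°C, then return to methanol.
2. In glass vials, give three 10-minute changes of absolute ethanol. A little eosin in the first makes the practice embryos easier to see.
3. Clear in two or three 10-minute changes of Histo-Clear or xylene, until translucent. Give half the practice embryos an hour in isopropanol and 12 to 16 hours in xylene instead. This can keep yolk intact, probably by removing alcohol that keeps wax out. It may also leach BM purple, so use the short schedule if it cuts as well.
4. Give 20 minutes in 1:1 clearant and wax, then three 30 to 40 minute waxes at 58 to 60°C, transferring with a warm, wide-bore pipette. After overnight xylene, use one hour of wax at 65°C.
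5. Embed singly under a dissecting microscope. The cutting plane must contain the animal-vegetal axis and the middle of the chordin patch. Using a warm needle, lay the embryo on its side, with the patch pointing at a mould wall and centred at half the embryo's height. Mark dorsal on the mould.
6. Cut serial sections at 10 to 12 µm, or 15 to 20 µm for weak signal. Float at 40°C, collect everything on charged slides and dry overnight at 37°C.
7. Dewax in two three-minute xylenes and coverslip directly in a resin such as Permount. Skip the counterstain, and photograph promptly, with DIC if available.

Soft centres in the trial need longer clearing and wax, while gritty yolk needs the block face soaked in water. Run one stained embryo through your chosen schedule next to check colour retention against its photograph. If it fades or orientation defeats you, embed in agarose and cut 40 to 50 µm vibratome sections.

Measure depth on the middle section of the chordin domain, where the lip is clearest. Whole-mount probes can penetrate deep tissue poorly, so confirm the inner boundary by bisecting a few siblings sagittally and hybridising the halves.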